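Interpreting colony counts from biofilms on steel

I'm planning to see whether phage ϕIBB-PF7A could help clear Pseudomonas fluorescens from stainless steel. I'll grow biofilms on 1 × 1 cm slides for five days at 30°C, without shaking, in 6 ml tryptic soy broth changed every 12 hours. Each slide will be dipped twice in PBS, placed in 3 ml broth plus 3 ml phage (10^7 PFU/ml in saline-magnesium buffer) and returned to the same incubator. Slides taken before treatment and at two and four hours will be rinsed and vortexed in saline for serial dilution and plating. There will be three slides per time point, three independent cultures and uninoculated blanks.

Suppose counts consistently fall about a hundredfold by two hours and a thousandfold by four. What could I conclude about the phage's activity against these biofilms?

Let's start with whether the phage can work that fast. We add 3 × 10^7 PFU to a slide carrying, at a rough guess, 10^7 to 10^8 cells. Only some phage will reach the biofilm initially, so we need amplification. With a lytic cycle of roughly half an hour and bursts of around a hundred, two hours allows several rounds, and fresh broth keeps the hosts active. The kinetics are plausible.

Could the transfer itself strip the steel? We have no phage-free slides at two and four hours, and uninoculated blanks cannot tell us. But detachment would have to remove 99% and then 99.9% of the cells. These biofilms have already experienced about nine medium changes, the baseline slides are rinsed too, and half-strength broth with saline and magnesium is mild and still nutritious. We might lose a modest fraction, but even losing half explains only 0.3 of our three logs.

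We should also consider phage killing cells after sampling. Taking a rough adsorption constant of 10^-9 ml per minute, 10^6 PFU/ml in the vortexed suspension infects about 3% of survivors in half an hour, whereas 10^8 infects most of them. Already infected cells will also fail to form colonies, and carried-over phage can act on the plates. This could exaggerate the drop, but rinsing and prompt dilution limit it, and heavy carryover would itself require substantial phage multiplication on these cells.

So we can reasonably conclude that the phage is active against these five-day biofilms, reducing recoverable attached cells by about two logs at two hours and three at four. A broth-plus-buffer control and a phage titre on the recovered suspension would firm up those figures, with free phage washed out or inactivated if the titre is high. We have not shown clearance, since roughly 10^4 to 10^5 cells would remain, and colony counts say nothing about matrix removal or later regrowth.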